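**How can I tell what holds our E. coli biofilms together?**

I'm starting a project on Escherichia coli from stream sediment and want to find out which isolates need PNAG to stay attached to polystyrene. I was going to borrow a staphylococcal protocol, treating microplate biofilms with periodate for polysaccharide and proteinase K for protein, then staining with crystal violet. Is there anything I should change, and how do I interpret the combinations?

Include dispersin B, which tests PNAG dependence by cleaving the polymer itself.

The protocol you're borrowing has a blind spot. Certain clinical Staphylococcus epidermidis biofilms grown in tryptic soy broth need PNAG but remain in place after periodate. If they need protein as well, the protease removes them and the PNAG goes unnoticed. Even in that species the picture changes from lab to lab, and some see no resistance at all. Whether it extends to your E. coli is something to test before depending on periodate.

1. Grow enough replicates for three treatments and three matching solvent controls. Alongside, grow PNAG-dependent S. epidermidis ATCC 35984 and a biofilm known not to need PNAG. Wash them all.

2. For the PNAG test, apply 200 µl per well of 20 µg/ml dispersin B in Tris, and hold at 30°C for 30 minutes.

3. For the comparison, apply 10 mM aqueous sodium metaperiodate at 37°C for two hours.

4. For protein, apply 100 µg/ml proteinase K (20 mM Tris, 100 mM NaCl, pH 7.5), also at 37°C for two hours.

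5. Rinse and stain. A treatment works if it lowers staining by more than replicate noise, against a solvent control that is well clear of background.

Interpret each isolate separately, because success on the reference strain doesn't show that periodate works on the others.

- If dispersin B and periodate both work, periodate is adequate for that isolate in those conditions.
- If just dispersin B works, periodate is missing PNAG dependence, though this doesn't tell you why. Keep using the enzyme.
- If just periodate works, don't claim PNAG, as other sugars are oxidized too.
- If neither works, leave PNAG dependence undecided.

Record every isolate that dispersin B detaches as PNAG-dependent, and mark it mixed when proteinase K also removes some biofilm.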